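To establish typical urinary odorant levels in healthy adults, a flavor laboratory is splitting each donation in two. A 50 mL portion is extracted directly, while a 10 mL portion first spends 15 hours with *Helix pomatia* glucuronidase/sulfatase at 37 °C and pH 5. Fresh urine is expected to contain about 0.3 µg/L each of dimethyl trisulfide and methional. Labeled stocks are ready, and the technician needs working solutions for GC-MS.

Scale the enzyme portion's spikes by the rise that treatment produces, roughly fifteenfold for dimethyl trisulfide and tenfold for methional, even though neither has a recognizable conjugation site. Incubation releases or forms them from sources still unidentified, so reasoning from their functional groups misses the increase.

The amounts follow from the measurement, which reads native compound against label and works best near equality. Required label thus equals concentration × urine volume × fold rise. The direct portion needs 0.3 × 50 × 1 = 15 ng of each. The enzyme portion needs 0.3 × 10 × 15 = 45 ng for the trisulfide and 0.3 × 10 × 10 = 30 ng for methional, added from a second working solution after incubation.

Expecting no change would suggest just 3 ng, producing ratios near 15:1 and 10:1, well past a calibration running from 1:5 to 5:1.

These multipliers are not widely confirmed, and people differ greatly. Test a few individual donations before making the solutions in bulk, and save urine for reruns with different spikes.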